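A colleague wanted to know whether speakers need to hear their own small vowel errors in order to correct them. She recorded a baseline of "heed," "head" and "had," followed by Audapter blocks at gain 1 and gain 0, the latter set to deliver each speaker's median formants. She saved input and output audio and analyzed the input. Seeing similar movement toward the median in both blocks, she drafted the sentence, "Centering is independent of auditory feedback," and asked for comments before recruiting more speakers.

The sentence assumes that the headphones carried no deviation at gain 0. Audapter works from imperfect formant estimates and filters, whose errors can be substantial beside the small deviations of ordinary speech. About half the measured deviation can survive, even in a system that magnifies accurately. She should treat the block as partial attenuation until she has done the following.

1. Extract formants from both saved signals with an independent offline tracker. Logged targets cannot show what was delivered.
2. Average both signals over 40–60% of the vowel, and separately over 5–30%, since centering would draw on early feedback.
3. Express F1 and F2 as c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. Compute D = sqrt(c1² + c2²) for each trial.
4. Calculate R = mean heard D / mean produced D for each speaker, block and window.
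5. Verify that R is close to 1 at gain 1. Inspect the tracks for measurement errors and constant offsets, which can inflate R at gain 0.
6. Set an exclusion rule before seeing the ratios, such as R of 1 or more under attenuation, and report R for everyone.
7. Choose future gains from these measurements. For half the natural deviation, she should stay near 0 unless R is clearly below 0.5.
8. Follow production in stages of about 15 trials, because block averages can hide growing distance from the median. Use 95% ellipse areas to distinguish spread from drift, as the evidence for increased spread is weak.

The figure of one half comes from mid-vowel measurements in one implementation, and its audibility is unknown, so her own R must govern the wording. If much deviation remains, speakers may still be using it, and she can write, "The measured reduction did not detectably change centering." Her original claim requires negligible heard deviation from early in the vowel.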